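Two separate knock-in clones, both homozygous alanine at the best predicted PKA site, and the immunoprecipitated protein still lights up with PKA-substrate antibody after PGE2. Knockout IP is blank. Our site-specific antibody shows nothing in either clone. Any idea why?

My best bet is one or more other phosphorylation sites. The motif antibody recognises many phosphorylated serines and threonines preceded by basic residues, including partial matches, so the band can survive a single substitution even when that site is real. Prediction scores are a poor guide to which ones cells use. Provided your site-specific antibody works in stimulated parental cells, two negative clones make leftover wild-type protein unlikely.

I'd consider these causes, in order:

1. PKA phosphorylates other sites on your protein. Compare the PGE2-induced increase in parental and knock-in IPs on one blot, normalised to total protein. A partial drop suggests your site contributes, while no drop suggests it contributes little to this signal or others compensate. Map the remaining sites and mutate them on the knock-in background.

2. The band is a binding partner of similar size. The blank knockout doesn't exclude this, because the partner would disappear along with your protein. A denaturing IP should remove it.

3. Another kinase is phosphorylating a similar motif. PGE2 can also activate Akt, RSK and PKC, depending on the receptors present. Try 10 µM forskolin for 10 to 15 minutes, and PGE2 with PKA blocked. Expressed PKI is more convincing than H89, which inhibits several related kinases.

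I'd do the denaturing IP first. Heat the lysate in 1% SDS at 95°C for five minutes (gentler for a multipass membrane protein), dilute tenfold into Triton buffer with phosphatase inhibitors, and immunoprecipitate. Run parental, both clones and knockout, with and without PGE2, and confirm that you still recover your protein. If the signal survives, it is almost certainly on your protein. If it goes, look for the partner by mass spectrometry of the native IP.

For mapping, submit stimulated and unstimulated knock-in IPs for phosphopeptide enrichment, and ask for a second protease, since trypsin often cuts PKA motifs into unhelpfully small pieces. If that fails, mutate the remaining candidates in groups in a tagged construct expressed in your knockout cells. Include the weaker motifs, particularly conserved ones in disordered regions. Either way, combine substitutions until PGE2 no longer raises the signal, and check that the combined mutant still functions. Restoring sites one at a time will then show which ones the antibody detects.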